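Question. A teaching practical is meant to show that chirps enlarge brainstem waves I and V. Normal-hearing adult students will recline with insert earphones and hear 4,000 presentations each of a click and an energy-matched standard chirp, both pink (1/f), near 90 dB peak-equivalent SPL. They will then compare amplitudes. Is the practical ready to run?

Model answer. The demonstration relies on rescheduling the components of a signal that is strong enough to spill between channels. Components that once hit a channel together then arrive separately, and its response can fall.

The affected channel here is the cochlear base, which also responds to intense low frequencies. Because wave I depends heavily on it, students may see no enlargement and conclude that cochlear delays hardly matter.

The practical needs changing. At this level a chirp reduces basal contributions while realigning them, probably by desynchronizing their on- and off-frequency drive. A pink tilt worsens that reduction and adds no percentage gain at the apex, so even wave V benefits less. Make both stimuli white, keep their energies matched, and tell the class to expect a substantial wave-V gain and a smaller one for wave I.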